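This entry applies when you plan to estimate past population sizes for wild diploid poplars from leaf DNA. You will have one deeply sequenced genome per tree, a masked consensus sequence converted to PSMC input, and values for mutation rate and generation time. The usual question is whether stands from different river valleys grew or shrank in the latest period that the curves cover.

Most people run the defaults and, on seeing a sharp recent peak, split the first interval for every sample. In one animal species that remedy is known to add peaks as well as remove them, so take these precautions with trees.

1. Run every tree with `-p` set to `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Never omit the first, which is your unsplit control.
2. Fix all other options and plot the three together, so that any disagreement traces to the pattern.
3. Accept the default if the curves match without spikes, as nothing needs correcting.
4. Draw no conclusions from peaks present in only some runs, since isolated peaks are a recognized artifact. You may select the curve where single intervals stand out least. Do not count rises across several intervals against a curve, or you may discard real history.
5. Review data quality if a spike never disappears. Persistence alone does not make it real, so require another method's support.
6. Record your rule, choices and alternative plots. Verify differences between valleys under one pattern, because mixed settings can manufacture them.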